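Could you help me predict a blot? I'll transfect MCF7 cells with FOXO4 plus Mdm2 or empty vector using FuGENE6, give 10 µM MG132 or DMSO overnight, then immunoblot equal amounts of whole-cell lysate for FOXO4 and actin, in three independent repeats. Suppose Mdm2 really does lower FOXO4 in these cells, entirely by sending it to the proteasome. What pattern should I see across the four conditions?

I start from the balance between synthesis and removal. If Mdm2 only adds a route to the proteasome, it should lower FOXO4 while proteasomes work and lose that effect when they are blocked.

Could MG132 fail to inhibit the proteasome here? Inhibition would have to be weak or short-lived for Mdm2 to keep clearing FOXO4 at nearly its usual rate. MG132 enters cells readily, 10 µM is an ordinarily effective dose, and MCF7 cells have no particular resistance to it, so I think that is unlikely. Accumulation of ubiquitin conjugates or p53 in the same lysates would confirm that it worked.

I also wonder about the long exposure, which stresses cells and can alter expression from transfected plasmids. That could shift both MG132 lanes, but it would have to affect the Mdm2 cells quite differently to erase the pattern, and comparing Mdm2 with vector within each treatment handles a shared shift. Some rescued FOXO4 may remain ubiquitinated and run higher, although cellular deubiquitinases should return much of it to the main band.

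So I expect a clear FOXO4 band with vector plus DMSO, and the weakest band with Mdm2 plus DMSO. Vector plus MG132 should be as strong as the vector control or stronger, depending on basal turnover. Mdm2 plus MG132 should recover to about that same level, possibly with some slower-migrating species, while actin stays even. The telling result is that the Mdm2-to-vector ratio is well below one in DMSO and moves close to one in MG132.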